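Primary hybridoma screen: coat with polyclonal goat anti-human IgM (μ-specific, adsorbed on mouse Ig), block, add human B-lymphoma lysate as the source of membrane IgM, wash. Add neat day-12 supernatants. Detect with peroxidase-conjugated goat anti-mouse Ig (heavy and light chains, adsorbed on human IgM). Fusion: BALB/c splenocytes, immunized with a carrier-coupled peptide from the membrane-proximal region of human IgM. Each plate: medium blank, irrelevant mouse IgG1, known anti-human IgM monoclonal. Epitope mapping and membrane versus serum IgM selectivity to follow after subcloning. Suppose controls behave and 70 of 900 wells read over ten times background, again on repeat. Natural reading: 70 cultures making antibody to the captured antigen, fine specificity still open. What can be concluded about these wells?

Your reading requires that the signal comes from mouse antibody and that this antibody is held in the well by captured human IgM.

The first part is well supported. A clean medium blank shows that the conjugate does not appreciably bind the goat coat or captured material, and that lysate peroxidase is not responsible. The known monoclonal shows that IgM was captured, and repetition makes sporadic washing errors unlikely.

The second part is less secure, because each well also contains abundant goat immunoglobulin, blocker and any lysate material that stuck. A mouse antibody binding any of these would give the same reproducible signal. Binding could also run the other way, with the goat antibody holding the mouse one. Adsorption is meant to prevent that, but would it have removed antibodies that recognize mouse IgM? Human and mouse μ chains are homologous, and an adsorbent made mainly of IgG would offer little μ chain to deplete them. Your IgG1 control has no μ chain either, so it cannot tell you. Any mouse IgM caught this way would be reported by a conjugate that sees light chains.

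You could not tell from the reagent description that this really happens. It has been observed experimentally that an adsorbed coat can still turn IgM-secreting cultures into false positives regardless of specificity. The evidence is sparse, antisera will differ, and the makeup of the adsorbent is only the likely explanation.

Antigen binding is therefore unproven for all 70, and many may simply secrete IgM. Before subcloning, run the supernatants and an irrelevant mouse IgM on coated wells with and without lysate. A lysate-free signal from that control would point to cross-capture. Take forward the lysate-dependent cultures, and if you want IgM antibodies too, judge the remainder on directly coated antigen with no capture serum.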